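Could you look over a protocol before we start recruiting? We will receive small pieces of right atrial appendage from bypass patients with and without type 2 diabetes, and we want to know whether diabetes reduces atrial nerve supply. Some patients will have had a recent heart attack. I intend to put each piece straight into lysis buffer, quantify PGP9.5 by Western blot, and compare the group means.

Divide each specimen and fix part of it before anything goes into lysis buffer. You will need sections to tell which cells contain your protein.

PGP9.5 is UCHL1, an enzyme that heart muscle also makes. Cardiomyocytes supply roughly three quarters of it in mouse myocardium, and human cardiomyocytes show increased amounts near a recent infarct. I would not assume that the mouse figure applies to human atrium, but neither would I assume that your band is neuronal. If muscle dominates it, a small shift in myocyte expression could imitate or hide a substantial loss of nerves, however even your loading is.

Once the tissue is secured, proceed in this order.

1. Co-stain a few specimens from each group for PGP9.5 and troponin T, covering patients with and without recent infarction. Include healthy donor atrium if you can obtain it. Use one set of exposure settings and an isotype control.
2. Compare myocyte staining with that control. Any excess means that the blot includes muscle protein. An apparently negative result is weaker evidence, because very faint expression can add up over the bulk of the specimen.
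3. As your first candidate for a nerve measure, stain for vesicular acetylcholine transporter and tyrosine hydroxylase, which identify cholinergic and sympathetic fibers independently of PGP9.5.
4. Sample equivalent regions of each appendage, and express fiber area outside myocytes as a fraction of myocardial area. Overall image intensity would pool the cells again.
5. If some specimens have to be lysed whole, consider blotting them for tyrosine hydroxylase against total protein. Report these separately as sympathetic marker abundance.

Keep the PGP9.5 blot as a secondary outcome, called total atrial UCHL1 unless it turns out to follow the fiber measurements. Write fiber area fraction into the protocol as the primary comparison between patients with and without diabetes.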